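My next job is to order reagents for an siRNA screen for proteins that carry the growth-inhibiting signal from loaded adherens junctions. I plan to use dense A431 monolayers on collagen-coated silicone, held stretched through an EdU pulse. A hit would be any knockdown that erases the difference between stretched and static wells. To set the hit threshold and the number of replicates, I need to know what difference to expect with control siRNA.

In plain medium I should expect no clear difference, which would leave my screen with nothing to erase. The junction-dependent dip in A431 labeling appears when the cells are stretched with focal adhesion kinase (FAK) inhibited. Otherwise, the push toward growth from stretch-activated FAK probably makes up for it. Since labs don't all see the same thing, my threshold has to come from a pilot here.

I'll give control-siRNA cells either vehicle or 10 µM PF-573228, beginning two hours ahead and never washing out. Half of each set will stay static. The rest get eight hours at 20% uniaxial stretch, and everything gets 10 µM EdU for the closing two. A phospho-Tyr925 blot will tell me whether stretch activated FAK and the drug stopped it.

My screening window is one minus the stretched-to-static labeling ratio. I want it to widen with inhibitor, hold up under a different FAK block, and close with α-catenin knockdown while the inhibitor is present. If it passes, I'll size the order from that window and its scatter, and screen with FAK inhibited. If it doesn't, I'll rework the assay before buying the library.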